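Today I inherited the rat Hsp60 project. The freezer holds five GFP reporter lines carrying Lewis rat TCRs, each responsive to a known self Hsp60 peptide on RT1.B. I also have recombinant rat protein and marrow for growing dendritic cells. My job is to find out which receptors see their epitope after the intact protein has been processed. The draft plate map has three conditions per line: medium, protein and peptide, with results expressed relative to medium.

What is actually in my medium wells? Rat dendritic cells contain their own Hsp60, and some may reach class II. A receptor sensitive enough to see it would be on before I added anything. Dividing by that well could make my best clone look inert.

I therefore need to test the baseline itself. I will split both unfed and fed presenters between anti-RT1.B and its isotype at 10 µg/mL. I will also repeat the layout with Lewis monocytes, since weaker presenters may leave room for added protein to show. Each well gets 50,000 reporters and 50,000 presenters overnight. Reporter-only wells will reveal tonic activity.

From percent GFP, I want two subtractions: fed minus unfed, and unfed isotype minus unfed blocked. Replicate scatter and an irrelevant TCR will set my cutoffs. A blockable gain on feeding means the added protein is recognized. A large second difference means I keep the line and judge it on monocytes.

I have little evidence on how often this happens. Cross-reactivity would also be blockable, so I would knock down Hsp60 before calling it the source.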